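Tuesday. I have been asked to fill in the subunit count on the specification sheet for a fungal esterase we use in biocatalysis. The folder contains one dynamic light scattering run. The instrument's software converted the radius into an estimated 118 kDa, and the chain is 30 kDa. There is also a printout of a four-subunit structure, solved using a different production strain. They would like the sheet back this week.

Four fits, but this instrument measures diffusion and assumes a shape to obtain mass. As on a sizing column, another assembly or a mixture could give that radius. The printout may not describe our protein either, since one strain-specific cysteine can alter assembly. I will align the sequences and run gels with and without reductant. Then I need shape-independent masses, so I will request native mass spectrometry at 0.5, 5 and 25 µM, with and without DTT if linked dimers appear. Meanwhile, the sheet will say "apparent mass 118 kDa, stoichiometry provisional".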